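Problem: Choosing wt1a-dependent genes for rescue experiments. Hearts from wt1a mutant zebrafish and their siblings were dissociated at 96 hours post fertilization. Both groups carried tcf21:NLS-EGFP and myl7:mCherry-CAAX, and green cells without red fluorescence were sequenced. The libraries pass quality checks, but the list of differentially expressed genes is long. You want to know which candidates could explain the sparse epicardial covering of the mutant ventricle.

Find out where the discarded double-positive cells sit in the heart before ranking any genes. Image intact, stage-matched hearts of both genotypes, with enough sensitivity for dim mCherry, and score green cells by region in single optical sections.

Some ventricular epicardial cells are weakly red, so your gate probably enriched for outflow tract epicardium, which wt1a loss appears to spare. True ventricular changes may be diluted, while different regional proportions can masquerade as regulation. General epicardial markers will expose neither problem.

If the double-positive cells are epicardial, repeat the sort on live singlets and include them, or give them their own tube. Record their fraction in every sample, compare it with the imaging, and check that sarcomeric transcripts are low relative to cardiomyocytes. Match ventricular coverage between genotypes where possible, confirming that the selected mutants still have the phenotype.

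If you cannot sort again, treat the ranking as provisional and verify candidates on the ventricle in situ. The size of this bias has not been established.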